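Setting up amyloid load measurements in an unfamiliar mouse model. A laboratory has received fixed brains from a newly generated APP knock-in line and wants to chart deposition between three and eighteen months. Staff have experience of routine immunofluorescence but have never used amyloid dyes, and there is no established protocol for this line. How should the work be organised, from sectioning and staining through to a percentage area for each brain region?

Pilot the staining first, pairing an amyloid beta antibody with a dye, because some knock-in lines produce mainly diffuse deposits that dyes underestimate.

1. Aim for about six mice at each of 3, 6, 9, 12 and 18 months, balanced by sex.
2. Sink brains in 30% sucrose, freeze rapidly and cut 30 to 40 µm coronal sections into six series. Store spares in cryoprotectant at minus 20 °C.
3. Pilot the youngest and oldest brains alongside wild-type, known positive, unstained and no-primary controls. Check that the line's mutations spare the antibody epitope.
4. After immunostaining with a far-red secondary, apply 3 µM h-FTAA in PBS for 30 minutes, wash and mount. Thioflavin S is cheaper if only compact cores matter. Labelling may depend on fibril fold, so try both on neighbouring pilot sections and keep h-FTAA only if it labels the cores that thioflavin S shows. If the antibody needs formic acid, use adjacent sections, since this disrupts dye binding.
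5. Stain five or six matched levels per region, mixing ages within batches and including a reference section.
6. Scan at 10x or 20x with fixed settings that leave the brightest plaques unsaturated.
7. Working blind in QuPath, outline regions against the Allen atlas, exclude folds and apply one threshold per channel. Check it on old wild-type tissue, where lipofuscin can mimic deposits.

For each region and stain, divide summed positive area by summed tissue area and multiply by 100, giving one value per mouse.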